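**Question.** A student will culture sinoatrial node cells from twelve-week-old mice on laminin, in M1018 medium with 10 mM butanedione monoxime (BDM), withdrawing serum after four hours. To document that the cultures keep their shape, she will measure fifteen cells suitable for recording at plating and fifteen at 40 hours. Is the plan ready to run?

**Model answer.** Cells must qualify to be measured, and those qualifying may represent much less of the dish on the second occasion. Whenever a sample's membership shifts, its trend bends toward the members now favoured. A pooled lung-function reference probably understates decline in old age for this reason: an ancestry group with larger lungs dominates its oldest data.

Here the favoured members are the best survivors, so she could report stable shape in a deteriorating culture.

The plan needs revising. In BDM, these cells can shorten and round up by 40 hours, just as without a supplement, although a few look fresh. She should use 20 µM (S)-nitro-blebbistatin, which maintains length and spindle fraction. Ordinary blebbistatin at about 6.5 µM maintains length but loses some spindles. Because findings differ among laboratories, she should split about three isolations among the supplements and plain medium, photograph random wide fields at both times, and report length alongside spindles as a percentage of all cells, rounded ones included.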